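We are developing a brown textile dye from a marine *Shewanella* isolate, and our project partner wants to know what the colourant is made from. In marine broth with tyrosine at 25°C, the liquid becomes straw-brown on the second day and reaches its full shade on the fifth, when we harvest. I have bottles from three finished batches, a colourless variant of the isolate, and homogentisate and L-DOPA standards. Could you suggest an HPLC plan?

Start a new batch and collect supernatant on the second day, the moment you can see it changing colour. Homogentisate (HGA), the precursor of pyomelanin, may be plentiful only briefly. It probably oxidizes quickly into products that continue to build colour, so your finished bottles, and even a half-darkened batch, may contain almost none.

1. Locate the onset in a pilot flask by comparing it with uninoculated broth or following filtered supernatant at 400 nm.
2. In the new batch, sample at first colour and on both sides of it, with gaps no longer than 12 h. Sample the colourless variant alongside. Keep a few later points too, because this pattern is known mainly from one *Aeromonas* strain and needs checking in your organism and medium.
3. Immediately centrifuge each sample at 16,000 × g for 10 min. Add 100 µL of glacial acetic acid per mL of supernatant, centrifuge again and freeze at −20°C.
4. For analysis, dilute threefold with 10 mM acetic acid and pass through a 0.45 µm filter.
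5. Load 20 µL onto a C18 column (4.6 × 250 mm, 5 µm), running 90% 10 mM acetic acid and 10% methanol at 1 mL/min.
6. Record 290 nm for HGA and 260–280 nm for L-DOPA. Expect HGA near 8.7 min, but trust your own standard.
7. Verify the peaks by spiking or by negative-ion electrospray mass spectrometry, looking for m/z 167 for HGA and 196 for L-DOPA.

HGA that appears at onset in the dye producer, but not in the colourless variant, supports pyomelanin. L-DOPA alone proves little, since unpigmented cultures can contain it too. If a brown sample lacks HGA, look earlier before ruling it out. For the firmest answer, test whether deleting *hppD*, the gene for the HGA-forming enzyme, removes both HGA and colour, and whether complementation restores them.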